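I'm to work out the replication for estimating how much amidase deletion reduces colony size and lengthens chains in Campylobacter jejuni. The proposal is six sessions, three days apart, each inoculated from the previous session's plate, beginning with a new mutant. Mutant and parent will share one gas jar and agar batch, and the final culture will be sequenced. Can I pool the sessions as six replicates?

Variation in oxygen between jars is the obvious worry, but sharing a jar takes care of that for the comparison.

What bothers me is that each sample descends from the one before. Repeats estimate a single quantity only if the subject stays the same, and impaired cells may improve as they are propagated. These sessions would really be a time course. Within about five passages this mutant can grow much better and lose its longest chains, so pooling would understate the defect and disguise recovery as scatter. The final sequence won't protect me, since this unexplained change can occur with no detectable suppressor.

I'll take my replicates from several independent mutants, frozen and measured at isolation, tiny colonies included. The six sessions can serve as their passage series, with the parent alongside and stocks frozen each time. Afterwards I'll revive early and late stocks together, with minimal regrowth, and compare colony sizes and whole chain-length distributions. Any trait that weakens gets reported by passage number, with the earliest value as my estimate of severity.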